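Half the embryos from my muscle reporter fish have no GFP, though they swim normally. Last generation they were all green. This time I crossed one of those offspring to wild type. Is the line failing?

No, half green is exactly what you should expect. Your fish almost certainly carries one copy of the insertion, so it passes it to half its offspring. The dark embryos are ordinary non-carriers, which is why they swim normally.

The previous generation was probably all green because one parent was homozygous. If the other was wild type, every offspring inherited a single copy. Getting half now also suggests that you have one active insertion site, which makes the line easy to manage.

What to cross next depends on what you need:

1. To maintain the line, raise the green embryos and keep outcrossing to wild type. You will get about 50% green each time and avoid inbreeding.
2. For more green embryos, cross two carriers. About 75% will be green, and a third of those will be homozygous.
3. For entirely green clutches, raise the brightest embryos from that carrier cross, as homozygotes are often brighter. Confirm each adult by outcrossing it and checking that all of at least 20 to 30 embryos are green.

Record each parent's zygosity on the tank label, and use the same zygosity when comparing brightness between experiments. The dark siblings are worth keeping as autofluorescence controls. I would only suspect silencing if outcrosses repeatedly gave well under half green, or the muscle signal became patchy.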